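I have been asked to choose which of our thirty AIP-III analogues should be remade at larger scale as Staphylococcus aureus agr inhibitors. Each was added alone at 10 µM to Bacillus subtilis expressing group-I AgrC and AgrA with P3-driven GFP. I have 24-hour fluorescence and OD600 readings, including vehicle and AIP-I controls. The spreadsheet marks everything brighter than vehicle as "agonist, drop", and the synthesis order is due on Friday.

I can't order from those labels, because they could discard good inhibitors. In B. subtilis, AIP-III itself gives roughly 70% of the cognate response on AgrC-I, although it inhibits that receptor in S. aureus. Its close analogues may do likewise.

First I'll calculate F, the blank-corrected fluorescence per OD600, and score activation as (F_sample − F_vehicle)/(F_AIP-I − F_vehicle), keeping negative values. Basal AgrA activity can leave AIP-I at only about twice vehicle, so I shouldn't trust small differences between analogues.

Next I need all thirty tested against a fixed, activating dose of AIP-I, with AIP-II and AIP-III as controls. Anything that raises the signal alone but lowers it in competition is a partial agonist here and stays on my shortlist. I'll rank that shortlist by dose–response curves.

Before we pay for synthesis, the leaders need checking in an S. aureus reporter. B. subtilis carrying the whole operon won't do, since it can also miss inhibition by AIP-III. If Friday comes first, I'll relabel the bright analogues "unresolved" and ask to delay the order.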